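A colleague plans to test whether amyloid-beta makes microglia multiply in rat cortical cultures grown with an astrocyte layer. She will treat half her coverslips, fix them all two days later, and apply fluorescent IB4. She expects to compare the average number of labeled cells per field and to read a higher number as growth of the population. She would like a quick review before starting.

The stain needs changing. Here IB4 brightly labels round microglia and misses ramified ones, so rounding alone could produce her increase. She should count all Iba1-positive or CD11b-positive cells, reserving IB4 for the round subset.

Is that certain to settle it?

It removes the shape problem, because those antibodies label both forms. It measures net numbers, though, and does not directly show division. Lectin totals would be acceptable only if IB4 and Iba1 marked the same cells in treated and untreated coverslips. She should base her comparison on the antibody totals.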